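**An empty vector can make an irrelevant gene appear to rescue growth**

In an engineered *E. coli* mutant carrying an unnoticed prophage, an empty vector can trigger or worsen early lysis and raise phage titres a thousandfold or more. An unrelated insert can reduce this lysis, so comparing a candidate only with empty vector can suggest complementation where none exists. Use an unrelated-insert or cloning-site-deleted vector as your negative control, alongside the plasmid-free host.

The vector's intact cloning site, together with one or both of the host's two resistance cassettes, promotes phage production and lysis. Prophage induction is the likely reason the cells die. The molecular mechanism is unknown.

If your conclusion depends on an unvalidated empty vector, grow the host with no plasmid, empty vector and an unrelated insert in restrictive and replete media without antibiotic, reading OD600 about every six minutes. Look on a linear axis for stalls or dips below about 0.25, and keep the empty vector if the curves match.

When the empty-vector culture stalls or dips more than the others, repair the assay.

1. Switch to the unrelated-insert or cloning-site-deleted control. Expect reduced lysis, though some may remain.

2. Look for phage by centrifuging samples taken around the dip and spotting tenfold supernatant dilutions onto a soft-agar lawn of a sensitive strain. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. Many more plaques than from the plasmid-free host point to induction, while none suggests other toxicity or a phage the lawn cannot detect. Count viable cells too, because high titres can accompany nearly normal growth.

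3. In the mutant named below, excise the FRT-flanked resistance cassettes with FLP recombinase. This greatly reduces lysis with the empty vector, although the prophage remains. Check before relying on this repair in other hosts.

The lysis occurs in the metal-uptake mutant GR536, which carries prophage ϕ80, with pBAD30 in both iron-restricted and rich media. The apparent rescue and the repairs are known to hold in iron-restricted medium at 37 °C. Some other vectors cause no marked increase in lysis even in this host, so a prophage alone does not invalidate a strain or earlier results. Check other host–vector pairs before trusting their empty-vector controls.

By default, run your candidate beside the plasmid-free host and an unrelated-insert control, ideally adding an inactive mutant of your gene. Claim complementation only when it outgrows these controls specifically under the restrictive condition, and confirm transport with uptake measurements.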